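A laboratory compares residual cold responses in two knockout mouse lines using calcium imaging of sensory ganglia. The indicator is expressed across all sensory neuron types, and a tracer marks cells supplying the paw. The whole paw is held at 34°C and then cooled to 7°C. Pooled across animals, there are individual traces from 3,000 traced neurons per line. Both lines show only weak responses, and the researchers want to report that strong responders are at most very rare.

Simply counting responders fails when a sample is small enough to skip a scarce class. At frequency p, the chance of missing it in n independent draws is (1 − p)ⁿ ≈ exp(−np). Setting this to 0.05 gives p ≈ 3/n. Fifty mechanically located fibers leave 6% unexcluded, which calls for an additional ice search from warm skin.

Here, however, 3,000 neurons per line were all cooled from a warm start, giving a bound near 0.1%. Ordinary counting is sufficient. Report the responder fractions and amplitudes, with that approximate limit for the imaged population.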